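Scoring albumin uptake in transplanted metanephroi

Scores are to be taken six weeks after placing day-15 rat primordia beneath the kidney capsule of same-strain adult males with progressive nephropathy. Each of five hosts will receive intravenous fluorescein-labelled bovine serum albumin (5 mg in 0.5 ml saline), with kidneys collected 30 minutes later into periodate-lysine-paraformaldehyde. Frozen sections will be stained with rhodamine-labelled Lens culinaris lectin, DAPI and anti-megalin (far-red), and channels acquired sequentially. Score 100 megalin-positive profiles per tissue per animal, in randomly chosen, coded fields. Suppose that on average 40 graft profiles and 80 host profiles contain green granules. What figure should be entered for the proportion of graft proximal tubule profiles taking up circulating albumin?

If the count proved wrong despite coded fields and clean channel separation, the likeliest cause would be green granules that were never fluorescein. Proximal tubule lysosomes can contain autofluorescent pigment, which neither sequential acquisition nor megalin staining excludes. This matters most in the older, chronically protein-loaded host kidney, whose score of 80 may be somewhat inflated. The graft, however, is only six weeks old and has had little time to accumulate pigment. To change its score materially, many young tubules would need granules rivalling those produced by 5 mg of labelled albumin, which is unlikely. Uninjected graft tissue would confirm the background.

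A second possibility is that the signal represents free dye. With a properly purified conjugate this should be minor, since free fluorescein is poorly fixed, washes out during staining and tends to give diffuse signal. Granules in megalin-positive cells at 30 minutes fit endocytosis of filtered protein, and the fixative retains that protein well.

Finally, host tubules could be counted as graft, because the markers do not distinguish their origin. A subcapsular graft normally forms a recognisable mass, however, so ambiguity should affect only a few profiles at the boundary.

The figure to enter is 40%, the mean of 40 positive profiles per 100 megalin-positive graft profiles across five animals. It describes detectable uptake at 30 minutes. The host's 80% is reported separately and should not be used to rescale it to 50%, because the host's diseased glomeruli deliver a different albumin load.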